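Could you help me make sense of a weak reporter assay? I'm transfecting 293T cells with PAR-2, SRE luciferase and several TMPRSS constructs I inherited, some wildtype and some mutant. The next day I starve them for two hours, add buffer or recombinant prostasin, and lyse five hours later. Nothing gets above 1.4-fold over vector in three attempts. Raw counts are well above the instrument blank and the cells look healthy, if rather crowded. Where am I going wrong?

My best bet is high SRE background from short starvation and crowded cells. Transfect at about 50 percent confluence, starve overnight in 0 to 0.5 percent serum, and normalize to Renilla. Poly-D-lysine helps the cells stay attached.

On that plate, include 100 micromolar PAR-2 activating peptide and, separately, 20 percent serum. If neither works, troubleshoot the reporter and starvation. If only serum works, check the PAR-2 plasmid.

If both work, look at the proteases. Sequence the inherited constructs, confirm expression, and test the prostasin on a fluorogenic substrate. Not every TMPRSS responds to prostasin or cleaves PAR-2, so use matriptase plus HAI-1 as a positive control. If buffer wells run high with protease present, reduce its DNA or add HAI-1.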